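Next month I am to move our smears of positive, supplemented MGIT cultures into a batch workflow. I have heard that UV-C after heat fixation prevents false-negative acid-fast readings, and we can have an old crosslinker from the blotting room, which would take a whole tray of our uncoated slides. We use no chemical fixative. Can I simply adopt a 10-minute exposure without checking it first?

I can commit to the step, but the timing needs a check. Heat alone often misses positive broths, and adding UV-C reveals many more bacilli and almost never misses. However, 10 minutes is what fixes cell-free albumin film at about 3.5 mW/cm², and these old bulbs may deliver less.

I will heat-fix duplicate positive smears, cover one with paper, irradiate both, stain and count 100 fields apiece. If both wash off, I will check dose and albumin. Once the exposed slide clearly wins, that setting becomes routine.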